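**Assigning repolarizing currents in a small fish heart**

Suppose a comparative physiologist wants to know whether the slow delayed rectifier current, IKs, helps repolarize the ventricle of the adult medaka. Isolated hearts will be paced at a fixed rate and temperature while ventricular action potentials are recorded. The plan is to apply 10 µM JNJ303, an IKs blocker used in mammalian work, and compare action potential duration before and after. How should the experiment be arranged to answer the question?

A blocker's selectivity need not carry across species. In adult zebrafish ventricle, 10 µM JNJ303 prolongs the action potential, yet it barely blocks expressed zebrafish IKs channels (Kv7.1/KCNE1), which are at least a thousand times less sensitive than human ones. It probably acts on another, unidentified target, although block of native channels carrying little KCNE1 remains possible. The prolongation is known from male zebrafish hearts at 1 Hz and 28 °C. In medaka, check for the same mismatch before trusting the drug.

The first choice is chromanol 293B, which does block the zebrafish channel, applied with the rapid delayed rectifier, IKr, suppressed.

1. Measure duration at 25% and 80% repolarization (APD25 and APD80). Their difference estimates phase 3, or late repolarization.
2. Apply 10 µM E4031 for 30 minutes to block IKr, then record a new baseline.
3. Maintain E4031, add 100 µM chromanol, and record at 10, 20 and 30 minutes. Run E4031-only and chromanol-only hearts alongside. Test JNJ303 likewise if it is of interest.
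4. Calculate prolongation as 100 × (APD80 in blocker − baseline APD80) / baseline APD80, using the new baseline for E4031-treated hearts. Compare values with and without E4031 at matching times.
5. Locate the delay. In zebrafish, chromanol lengthens phase 3, whereas JNJ303 delays early repolarization.
6. Voltage clamp oocytes injected with 50 ng of medaka cRNA, using KCNQ1 both alone and 3:1 by weight with KCNE1. Test 0.01 to 100 µM blocker, looking for block at the concentration used in hearts.

In zebrafish, chromanol's small effect roughly doubles under E4031, while JNJ303's persists without growing. That contrast is not statistically established, so growth supports IKs without proving it. A negative result does not exclude the current.

Credit IKs when a larger effect under E4031, a late delay and block of the medaka channel agree. Otherwise, report the prolongation without naming a current.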